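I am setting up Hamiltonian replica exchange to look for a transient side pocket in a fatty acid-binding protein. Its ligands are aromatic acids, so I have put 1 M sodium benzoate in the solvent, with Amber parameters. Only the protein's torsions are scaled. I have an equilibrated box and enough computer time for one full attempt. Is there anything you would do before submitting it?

Check first that the benzoate stays dissolved as separate molecules. Like-charged rings can stack at 1 M, where counterions screen much of their repulsion. Fewer probes are then free to enter a pocket, and scaling protein torsions will not release them.

Run a short ordinary simulation, then inspect cluster sizes and the ring-centre radial distribution function. Long-lived stacks with a pronounced 3.5–6 Å peak call for a correction. Otherwise, submit as planned.

To correct it, anchor an uncharged dummy in the middle of each ring. Give dummy pairs a 12–6 Lennard-Jones potential with Rmin = 12 Å and ε = 0.0001 kcal/mol, entering Rmin/2 = 6 Å in the parameter file. Zero every other dummy pairing with changeLJPair so that protein and water feel nothing. Use the same term in all replicas.

Verify that the peak disappears and the curve approaches one, and exclude the mixing period from analysis. That test matters because the values were developed for isoindoline and may need adjusting for benzoate. They can also prevent two probes from occupying your pocket together.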